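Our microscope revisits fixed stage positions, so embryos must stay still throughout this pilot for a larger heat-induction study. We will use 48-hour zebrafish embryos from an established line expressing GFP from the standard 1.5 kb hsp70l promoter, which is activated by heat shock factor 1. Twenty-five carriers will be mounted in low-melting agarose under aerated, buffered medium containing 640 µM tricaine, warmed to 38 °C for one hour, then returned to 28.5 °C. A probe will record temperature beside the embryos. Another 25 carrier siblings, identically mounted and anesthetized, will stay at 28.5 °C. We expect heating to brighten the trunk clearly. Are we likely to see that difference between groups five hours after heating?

The plan depends on anesthetized, embedded embryos mounting a normal heat shock response, so tricaine deserves the first look. A concentration of 640 µM is about 170 mg/L, an ordinary immobilizing dose. It acts mainly by blocking voltage-gated sodium channels, which would matter if induction required nerve activity or contraction. However, heat shock factor 1 responds to unfolded proteins within each heated cell, and neither transcription nor GFP folding needs action potentials.

Oxygen is the next concern, since warming by nearly ten degrees could double demand while prolonged tricaine slows the heart. At 48 hours, though, the trunk is only a few hundred micrometers thick and is supplied largely through the skin. Oxygen crosses that distance in tens of seconds, dilute agarose passes it almost as freely as still water, and the medium is aerated. Most GFP production will also occur after the return to 28.5 °C.

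The mount could delay heating, but heat crosses a millimeter or two of gel in well under a minute. Any slower warming of the dish will register on the adjacent probe. An hour at 38 °C is a strong stimulus for this promoter and is tolerable at this age.

The timing also leaves room. Transcription starts within minutes, translation and chromophore maturation should give visible signal in one to three hours, and GFP persists well beyond five. Background could narrow the contrast, but basal hsp70l expression at this stage is conspicuous mainly in the lens, away from the scored trunk. Any induction from mounting or anesthesia will be shared by the sibling controls, and 25 embryos per group is ample for an expected severalfold change.

None of these concerns undermines the comparison. Heated trunks are very likely to be clearly brighter at five hours, and I recommend running the pilot as planned.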